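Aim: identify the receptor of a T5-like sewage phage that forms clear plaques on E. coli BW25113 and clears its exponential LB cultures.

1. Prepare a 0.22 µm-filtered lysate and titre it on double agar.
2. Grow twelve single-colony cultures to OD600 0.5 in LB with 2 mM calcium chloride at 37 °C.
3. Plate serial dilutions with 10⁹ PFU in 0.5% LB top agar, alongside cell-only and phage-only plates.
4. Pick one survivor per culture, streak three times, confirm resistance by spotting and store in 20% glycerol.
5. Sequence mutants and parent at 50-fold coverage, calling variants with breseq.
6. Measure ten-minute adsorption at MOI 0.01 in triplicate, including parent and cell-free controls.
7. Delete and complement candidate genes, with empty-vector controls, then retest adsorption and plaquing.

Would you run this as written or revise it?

Let's imagine we finish with a convincing gene that turns out not to encode the receptor, and ask how we could have got there. The obvious route is that resistance arises indirectly. A regulatory mutation could lower receptor expression, or a mucoid mutant could hide the receptor under capsule, and either would reduce adsorption. However, T5-like phages generally use outer membrane transporters such as FhuA, BtuB or FepA, which are dispensable in LB. Simple loss of function should therefore be a common route to resistance, and twelve independent cultures should reveal repeated hits in the same gene. Clean deletion and complementation then separate those hits from passengers.

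Next, could a primary surface attachment mask loss of the true receptor? Some T5-like phages bind O antigen reversibly through their side fibres, but BW25113 makes no O antigen, so that complication is unlikely. We also have plaquing as a second readout if the adsorption difference is modest. A requirement for TonB would not easily fool us either, since it is a recognisable inner membrane partner that would point towards a transporter.

Could the survivors simply be carrying phage? T5-like phages are lytic, the plaques are clear, and three rounds of streaking should remove carryover. Clearing of exponential LB cultures also tells us that the receptor is expressed under essentially the conditions we use for selection. Calcium is supplied in the cultures, and the existing plaques suggest that infection on agar works.

Finally, we might miss the causal mutation because it is an insertion sequence or a deletion. At 50-fold coverage, breseq can detect both through new junctions and missing coverage, while the sequenced parent removes pre-existing differences from consideration.

I would run this as written. The remaining risk of mistaking an accessory factor for the receptor looks low, and I am fairly confident that independent mutants, adsorption measurements and complementation will together identify the receptor used on this host.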